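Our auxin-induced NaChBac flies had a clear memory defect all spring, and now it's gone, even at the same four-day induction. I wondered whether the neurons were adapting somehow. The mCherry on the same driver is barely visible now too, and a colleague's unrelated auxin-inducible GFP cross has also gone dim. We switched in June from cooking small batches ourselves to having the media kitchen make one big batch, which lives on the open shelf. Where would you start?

I would start with the food, which has probably lost its auxin or never had enough. Adaptation would not explain dim mCherry, let alone your colleague's unrelated GFP. Storage is the likeliest problem, particularly with IAA, which degrades in light. The kitchen may also be adding it too hot, mixing it poorly or using a different concentration or compound.

Cook a small batch by your spring recipe, adding auxin once the food has cooled below about 60°C. Put siblings on that, the shelf food and auxin-free food for four days, then image mCherry at identical settings. Include a newly made kitchen batch if possible. If only the shelf food fails, storage is to blame, whereas failure of both kitchen batches points to preparation. If yours fails too, buy new auxin before checking the stocks and incubator.

From then on, keep the food dark at 4°C, date it and use it within a couple of weeks. Ask the kitchen exactly what they add and when, and test each batch with a reporter cross. For the AGES system, the usual choice is 5 to 10 mM of the potassium salt of NAA, which is more stable than IAA.

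Repeat the memory assay once mCherry is back, and treat experiments since June as uncertainly induced. Adaptation is only worth pursuing if expression returns and the defect does not.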